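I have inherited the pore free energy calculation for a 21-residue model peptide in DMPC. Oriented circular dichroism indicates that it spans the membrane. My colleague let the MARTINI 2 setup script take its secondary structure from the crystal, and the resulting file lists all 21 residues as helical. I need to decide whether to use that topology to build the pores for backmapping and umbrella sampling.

Copying a crystal assignment causes trouble when it puts a turn into a peptide that should span the bilayer. The resulting hinge can trap U shapes that survive backmapping and inflate an apparently converged free energy. Here every residue is already helical, so there is no such hinge, and the topology agrees with the spectra. I will use it unchanged.

Experience with helical preparation varies between labs, and it may not work for every system. I will therefore make the routine count of spanning peptides before and after backmapping as I proceed.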